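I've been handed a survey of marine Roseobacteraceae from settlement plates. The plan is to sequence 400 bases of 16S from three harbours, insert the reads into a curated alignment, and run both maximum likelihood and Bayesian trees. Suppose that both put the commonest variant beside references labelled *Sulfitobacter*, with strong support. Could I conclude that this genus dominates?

My confirmation would be made from the same material as my first answer. When that happens, agreement can be built in, whether or not the answer is true. It reminds me of fluorescent reporters that retain a scrap of the protein they are meant to track. The validating antibody binds the reporter itself, so the signals overlap however unfaithful it is.

Both my trees would read the same columns and borrow the same names. If either input is wrong, I could confidently credit *Sulfitobacter* with a relative's abundance.

For this family that is only a suspicion. But curated alignments and labels do mislead among close freshwater genera, where the tribe Lhab-A2 appears to combine *Limnohabitans* and *Polaromonas* relatives. So I'll gather near-full-length cultured references from every neighbouring genus, remove the gaps, and realign them together with my reads. I'll build trees before and after trimming to 400 bases. A sound assignment should stay with cultured *Sulfitobacter* in both. If it moves, I'll report just the family and database label.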